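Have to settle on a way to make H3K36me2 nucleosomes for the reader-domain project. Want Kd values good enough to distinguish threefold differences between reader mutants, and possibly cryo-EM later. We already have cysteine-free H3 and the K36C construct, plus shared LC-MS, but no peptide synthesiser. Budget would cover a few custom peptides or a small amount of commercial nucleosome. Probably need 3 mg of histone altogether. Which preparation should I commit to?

Commit to the methyl-lysine analogue, H3Kc36me2, made by alkylating your K36C protein. It is cheap, easily gives 3 mg and is well established for cryo-EM. The thioether can weaken reader binding, so it suits comparisons between mutants better than absolute Kd values.

1. Confirm that K36C is in the cysteine-free background, and start with 10 mg to cover losses.
2. Dissolve at 5 to 10 mg/mL in 1 M HEPES pH 7.8, 4 M guanidine hydrochloride and 10 mM methionine. Reduce with 20 mM DTT for an hour at 37°C.
3. Add about 50 mM fresh (2-chloroethyl)dimethylammonium chloride, handling it in a hood, and leave for two hours at room temperature. Add another 10 mM DTT, wait 30 minutes and repeat the alkylation.
4. Quench with mercaptoethanol, desalt and check for a single 71 Da gain by LC-MS, aiming for over 90% conversion.
5. Refold octamers and assemble on Widom 601 DNA alongside unmodified controls. Include linker DNA, which some K36 readers contact.

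Spend the budget on commercial nucleosomes with native H3K36me2, and compare wild-type reader and one weakened mutant on both substrates. Triplicate titrations with one batch at fixed salt should resolve threefold differences.

If the analogue binds too weakly or changes that ratio, use commercial material in a low-volume assay. Ligation is only worthwhile if you need milligrams of native histone.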